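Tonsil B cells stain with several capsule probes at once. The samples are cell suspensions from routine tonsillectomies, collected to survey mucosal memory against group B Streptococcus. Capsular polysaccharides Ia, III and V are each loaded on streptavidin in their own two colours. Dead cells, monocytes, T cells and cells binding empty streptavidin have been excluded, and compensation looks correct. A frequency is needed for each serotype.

Suspect Siglec receptors, which can bind the sialic acid on these capsules. B cells stained this way are holding the polysaccharide itself, so they pass dump, decoy and dual-colour gates. Simply discarding them may lose specific cells too.

Restain, adding unlabelled anti-Siglec-9 at 10 µg/mL before the probes. Try 15–20 minutes on ice. Count only cells positive for their serotype's two colours and negative for all others, and report cross-reactive cells separately. Evidence for the block is limited, so compare blocked and unblocked aliquots. Multi-serotype staining should fall while single-serotype populations persist.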